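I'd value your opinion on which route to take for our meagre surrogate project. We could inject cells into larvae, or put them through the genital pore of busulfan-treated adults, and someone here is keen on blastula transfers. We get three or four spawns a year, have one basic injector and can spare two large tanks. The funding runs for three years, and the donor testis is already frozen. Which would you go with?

I would go with larval injection. It suits frozen testis and a basic injector, uses few cells, and has worked in other croakers. Each spawn supplies plenty of recipients, and they need little space at first.

The catch is maturation. If meagre are the recipients, males usually take two to three years and females longer, so promise colonisation, with donor-derived sperm as a possibility. Eggs are unlikely within the grant.

I would drop blastula transfer, because it normally uses embryonic donor cells, and you have testis. The adult route can give sperm sooner, but busulfan dosing needs working out, can kill fish and often depletes only temporarily. Large adults would also fill your tanks and consume much of your tissue. It becomes the better choice only if donor sperm within three years is a firm requirement, in which case I would start a dose trial now in small, newly maturing males.

Before the first spawn, thaw one vial to check yield and viability, and find genetic markers that distinguish donors from recipients. Practise on any available marine larvae so that you don't spend a spawn learning to inject.

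On that spawn, compare three sizes, roughly 4, 5 and 6 mm, since the receptive window is short and length is a better guide than age. Inject about 5,000 to 10,000 PKH26-labelled cells into the body cavity of 100 to 150 anaesthetised larvae per group, and keep uninjected controls. Check about 20 per group for labelled cells in the gonad at three weeks, then use the remaining first-year spawns for the best size, as later cohorts will have little time to mature.

Triploid recipients would reduce competition from host germ cells if you can strip eggs, but don't delay the first year for them. Grade often to limit cannibalism, then PIT-tag and pool the groups so that two tanks suffice. If colonisation is still absent after three spawns with good cells, switch to adults.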